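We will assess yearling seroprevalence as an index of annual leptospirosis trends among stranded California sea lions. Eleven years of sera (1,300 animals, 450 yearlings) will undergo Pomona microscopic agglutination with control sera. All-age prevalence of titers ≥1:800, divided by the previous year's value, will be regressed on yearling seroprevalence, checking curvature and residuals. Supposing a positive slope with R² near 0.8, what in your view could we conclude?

The proposed index makes biological sense. Yearlings have had little time to be exposed, so their antibodies reflect recent transmission, while titers of at least 1:800 preferentially identify recent infection across all ages. The two measures should rise together in outbreak years.

One feature to weigh is that yearlings appear on both sides of the regression. They supply about 35% of the sera, so some positive association is built in. Could that produce an R² near 0.8? If yearling and older-animal prevalences varied independently by similar amounts, the overlap would explain roughly 20 to 25% of the variance in all-age prevalence. Dividing by the previous year's value adds variation that this year's yearlings do not share, bringing that to roughly 10 to 15%. Even if yearlings supplied all the variation, independent years would give an expected R² of only about 0.5, because the denominator varies as much as the numerator.

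The overlap may therefore lift the fit somewhat, but it is an implausible explanation for one this strong. Moreover, the aim is to track the stranded population as a whole, and yearlings legitimately belong to that population. A useful index need not be independent of the total it represents.

Eleven years yield ten annual ratios, with about 40 yearlings per year. A correlation near 0.9 on ten points is good evidence of a relationship, although its exact strength will be imprecise and the slope should be reported with its confidence interval. The planned curvature and residual checks are appropriate for judging whether a straight line describes it.

Provided those checks are satisfactory, you could conclude that yearling seroprevalence is a useful index of annual leptospirosis trends among stranded California sea lions. Higher values accompany larger year-on-year increases in high-titer Pomona prevalence, accounting for about 80% of the variation in that ratio over the study period.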